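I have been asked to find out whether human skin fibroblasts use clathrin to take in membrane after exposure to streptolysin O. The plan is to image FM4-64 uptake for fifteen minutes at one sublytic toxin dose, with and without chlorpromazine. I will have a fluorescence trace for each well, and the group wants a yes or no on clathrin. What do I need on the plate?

Each trace will come from dye accumulating in cells that are also coping with pores, so it depends on their condition as well as their endocytosis. A dose that is sublytic alone may not stay so with a drug present. In glia, chlorpromazine inhibits uptake at low pneumolysin doses, but at higher ones it adds cytotoxicity and fails to inhibit. I don't know whether my system does likewise, and testing each agent separately won't tell me.

So I need vehicle, chlorpromazine, toxin and both together. In all four, I'll count propidium iodide-positive cells over total cells during those fifteen minutes, then compare the combination with each single agent. Transferrin wells will confirm that the drug is active. I'll divide traces by their starting values, then divide toxin by vehicle and the combination by chlorpromazine alone.

If uptake falls and damage is unchanged, I'll report support for clathrin at that dose. If neither changes, I'll try an unrelated clathrin inhibitor. If the pair adds damage, I'll call the uptake result inconclusive and repeat both measurements with less streptolysin O.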